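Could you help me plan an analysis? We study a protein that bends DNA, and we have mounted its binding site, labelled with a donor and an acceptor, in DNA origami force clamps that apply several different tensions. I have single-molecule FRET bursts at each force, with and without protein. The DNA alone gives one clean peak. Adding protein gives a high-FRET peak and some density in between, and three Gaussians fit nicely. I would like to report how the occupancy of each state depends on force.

These histograms collect bursts from whole assemblies, so they contain both the bending signal and anything else that happens when protein meets origami. That combination can produce middle-FRET density that survives dual-channel burst selection. Your protein-free control cannot reveal it, and a good fit does not make it a state.

1. Before interpreting it, measure the same labelled DNA as a free duplex, with and without protein. Match the buffer, concentrations and burst selection. This is the key control, and it locates the unbent and bent peaks for each sequence and protein.

2. Measure a zero-force origami, made by cutting the spring strand, to separate the carrier from tension.

3. Compare the middle density across forces, sequences and proteins. Treat it as background if the duplex lacks it but it persists on origami with protein, even at zero force.

4. If so, fit protein-free histograms with one Gaussian. Fit the others with unbent and bent Gaussians plus a middle Gaussian of fixed area, which you can estimate from normalised histograms with well-separated outer peaks. Omitting it can distort those peaks, while a free area can absorb real signal.

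5. Calculate the bent fraction as f = A_bent/(A_bent + A_unbent). Counting a background fraction m as bent adds m(1 − f), which flattens the force dependence.

6. Check that one area gives acceptable residuals throughout and that your conclusions survive plausible changes to it. Report the component and controls without calling it a bending state.

If the density also appears on the duplex, or changes systematically with force or added factors, do not fix its area. Investigate dye effects, a real intermediate, or exchange with dwell times comparable to or shorter than a burst. Position alone never justifies discarding a peak. The background's cause is unknown, so establish its presence, position and size on your own construct.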